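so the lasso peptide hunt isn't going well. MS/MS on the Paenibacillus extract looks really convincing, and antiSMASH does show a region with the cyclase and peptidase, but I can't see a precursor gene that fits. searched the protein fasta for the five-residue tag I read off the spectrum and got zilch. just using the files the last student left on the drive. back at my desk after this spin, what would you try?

My bet is that the precursor was never annotated, since gene callers often miss such short ORFs. I'd search the DNA instead:

- Translate the region plus 2 kb either side in all six frames (EMBOSS getorf, stop to stop, minimum 60 nt). Search your tag in both directions, allowing I/L and K/Q swaps.
- If nothing hits, inspect ORFs of about 35 to 60 residues near the cyclase. Look for Thr two residues before the core and Asp or Glu at core position 7 to 9.
- Check candidate cores against your mass, subtracting 18.011 Da for the ring and allowing for phosphorylation (79.966 Da) if there's a kinase nearby.

Still nothing? Search the whole assembly, then the raw reads, especially if the cluster meets a contig end, and confirm those inherited files are from your strain.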